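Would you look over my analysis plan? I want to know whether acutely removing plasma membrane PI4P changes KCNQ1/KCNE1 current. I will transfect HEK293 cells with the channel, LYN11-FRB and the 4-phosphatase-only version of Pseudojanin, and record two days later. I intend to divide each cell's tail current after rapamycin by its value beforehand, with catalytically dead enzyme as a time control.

Each pair of readings comes from a cell that has lived with the enzyme for two days before rapamycin pulls it to the membrane. The ratio captures what recruitment does, and it tells the whole story provided those two days left the current intact.

With full Pseudojanin and anchor, that condition fails, and most KCNQ1/KCNE1 current is gone before the drug. Reports vary between labs, so users of that construct should check their own uninduced current densities against dead enzyme. However, the suppression requires 5-phosphatase activity. Your version lacks it and leaves the starting current intact, so your denominator is sound.

Use the same DNA dose and expression time in your two groups, and choose cells by fluorescence. Take the baseline at a consistent time after break-in, add rapamycin, and calculate after divided by before for each cell. Compare these values with dead-enzyme ratios over the same interval, which accounts for rundown and any effect of the drug itself. Go ahead with the normalisation you proposed.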